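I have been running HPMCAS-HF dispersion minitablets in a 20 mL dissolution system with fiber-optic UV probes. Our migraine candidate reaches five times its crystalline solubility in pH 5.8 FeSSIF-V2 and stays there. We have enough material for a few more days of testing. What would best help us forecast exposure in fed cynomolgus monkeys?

Run separate vessels at pH 5.0, 5.5, 5.8 and 6.0, covering the fed monkey's reported intestinal range. Your current trace can hide a collapse at 5.0–5.5, where the polymer barely dissolves and trapped drug can crystallize.

Load at least twice each medium's crystalline solubility, include crystalline controls, and examine residues microscopically after five hours. If the acidic vessels fail to supersaturate while the controls ignore pH, flag possibly lower, much later exposure, particularly if you find crystals. The evidence is limited, so confirm with fed and fasted dosing.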